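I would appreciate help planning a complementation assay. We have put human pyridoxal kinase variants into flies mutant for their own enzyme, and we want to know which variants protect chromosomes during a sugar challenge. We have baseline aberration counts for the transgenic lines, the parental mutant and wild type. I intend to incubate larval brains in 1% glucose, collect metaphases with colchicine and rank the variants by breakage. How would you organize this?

Plan for the possibility that your lines will respond differently to colchicine. In the parental mutant, 1% glucose can leave about two fifths of mitotic cells with spindles after standard treatment, while wild type loses them. Weakly complementing lines might resemble the mutant, so a shared protocol could give you the fewest usable spreads in your most interesting samples. Tyrosine removes about half of the mutant's resistance with no evident effect on breakage.

1. Start with a pilot, because this behavior is established for one fly allele and not for human variants. After glucose and colchicine, immunostain each line for tubulin and record the proportion of mitotic cells with spindles.
2. If spindles survive, use 1.7 mM tyrosine for every line and condition from the moment incubation begins. Stir 31 mg per 100 mL into warm 0.7% NaCl, allow it to cool, and supplement with 10% fetal bovine serum.
3. Give each line one 2 mL dish with 1% glucose and one without. Hold them at 25°C for four hours.
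4. Bring each dish to 10 µM colchicine at 150 minutes. At 240 minutes, swell the brains in hypotonic solution and fix them.
5. Work toward 800 metaphases per condition, drawn from no fewer than eight brains. Express each brain as 100 × aberrations / metaphases. Should fragmentation make counting impossible, switch all conditions to the percentage of cells with aberrations.
6. Record anaphases as signs of escape, and repeat the tubulin stain on companion brains. Expect only partial improvement.
7. Score glucose-treated parental mutants without tyrosine too, since its lack of effect on breakage rests on little evidence.

Keep pyridoxal phosphate out of the common medium. At 1 mM it helps arrest, but it also supplies the enzyme's product and suppresses breaks, which could make an inactive variant look functional. Use it only as a positive control for rescue.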